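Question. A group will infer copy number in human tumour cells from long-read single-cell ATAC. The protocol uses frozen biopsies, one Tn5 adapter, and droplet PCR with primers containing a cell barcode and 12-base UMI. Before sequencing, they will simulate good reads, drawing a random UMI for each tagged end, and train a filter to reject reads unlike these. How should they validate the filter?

Model answer. Validation must begin with the simulation's assumption that the ends are unrelated. The real strands have terminal sequences complementary to one another. Strands of that kind can fold, and probably prime on themselves, transferring the label at one end to the other.

Here the fold would form between the two adapter sequences, and the transferred label would include the UMI. The simulation will almost never produce such a read. A filter could therefore score perfectly on simulated test data while rejecting about half the usable real reads, leaving noisier copy-number estimates and hiding small changes.

The group should rebuild the simulation so that most dual-barcode reads carry one UMI at both ends, since these are normal products. They can start at 80%, a value specific to one platform, and add sequencing errors to each copy separately. Unmatched and single-barcode reads also belong among the good examples.

They should then validate on a real pilot library. After reverse-complementing one tag, they should classify UMI pairs using an edit-distance cutoff that few within-cell shuffled pairs pass, and update the simulated proportions. The finished pipeline must retain all three classes, and should use the two UMIs to correct one another only when they match.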